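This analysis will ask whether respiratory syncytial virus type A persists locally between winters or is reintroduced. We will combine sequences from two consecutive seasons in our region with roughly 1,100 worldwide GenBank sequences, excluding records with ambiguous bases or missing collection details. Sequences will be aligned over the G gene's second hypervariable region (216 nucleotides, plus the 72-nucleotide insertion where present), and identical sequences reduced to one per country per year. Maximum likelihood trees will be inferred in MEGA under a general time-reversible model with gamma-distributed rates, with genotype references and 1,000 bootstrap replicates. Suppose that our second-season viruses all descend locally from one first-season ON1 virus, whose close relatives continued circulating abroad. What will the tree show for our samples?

Our samples will fall within ON1, but probably will not form a well-supported local clade spanning both seasons. They are likely to sit on poorly resolved branches among foreign sequences, resembling reintroduction despite having persisted.

At a rough rate of a few substitutions per thousand sites per year, 288 nucleotides gain only about one change between winters. The local ancestor will therefore be identical or nearly identical to its relatives abroad, and its descendants may share no unique marker. Recurrent changes at hypervariable sites can then group them with foreign strains as readily as with their true ancestor. Bootstrapping will expose this uncertainty but cannot supply the missing information. A distinctive inherited substitution could unite them by luck, although with modest support.

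We will therefore use this tree to assign genotypes and will not read intermingling as evidence of reintroduction. Testing persistence will require whole genomes, dated phylogenetic analysis with contemporaneous foreign sequences and, ideally, samples collected between seasons.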